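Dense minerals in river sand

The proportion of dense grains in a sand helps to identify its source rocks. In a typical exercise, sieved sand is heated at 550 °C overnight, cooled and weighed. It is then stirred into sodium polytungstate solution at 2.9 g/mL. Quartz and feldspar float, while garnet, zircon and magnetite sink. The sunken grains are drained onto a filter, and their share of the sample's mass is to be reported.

Rinse the grains thoroughly with deionised water, dry them and weigh them. Their percentage is 100 × clean grain mass / mass of sand separated.

Washing a heavy fraction is a concern in soil carbon and nitrogen budgets, where exposure to a sodium-based liquid lets organic matter escape into the rinses. This sand has been heated to 550 °C, so its organic matter is already gone, and the quantity sought is the mass of insoluble minerals. Leftover polytungstate would only inflate that mass and cement the grains, so the customary washing is correct.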